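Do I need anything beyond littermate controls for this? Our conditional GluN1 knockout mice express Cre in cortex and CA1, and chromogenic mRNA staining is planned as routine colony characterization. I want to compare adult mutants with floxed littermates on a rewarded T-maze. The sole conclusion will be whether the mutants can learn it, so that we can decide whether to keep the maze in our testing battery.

Littermates are enough. You would need cell recordings if you meant to call CA1 spared, because a Cre-positive CA1 can combine nearly normal staining and memory with many neurons lacking detectable spontaneous NMDA currents.

Your conclusion, however, concerns only whether the animals learn the maze. That answer holds however many cells have lost their receptors. Test both genotypes at the same age, blind and with identical food restriction, and compare their learning curves against a criterion chosen beforehand. If the mutants reach it, keep the maze in your battery.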